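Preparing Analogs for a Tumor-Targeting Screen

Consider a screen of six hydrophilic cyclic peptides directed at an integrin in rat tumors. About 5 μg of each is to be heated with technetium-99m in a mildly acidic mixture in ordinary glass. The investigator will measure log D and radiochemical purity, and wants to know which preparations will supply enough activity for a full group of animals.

Multiplying starting activity by purity could overstate the supply fivefold or more. A chromatogram represents only the sampled solution, and at this peptide mass the vial can retain upwards of 80% of the activity. A negative log D does not rule this out.

The favored explanation is adsorption to a finite number of surface sites, which claim a large share of a small sample. The attraction may involve hydrophobic residues, although ionic or hydrogen bonds to silanols are at least as credible.

Each analog should be checked at 5 and 15 μg, in duplicate ordinary and silanized vials, at the planned volume and temperature. Assay both the removed solution and the empty vial. Recovery equals decay-corrected removed activity divided by initial activity. Where it is low, the first remedy to test is silanized glass with somewhat more unlabeled peptide.

Such carrier is not necessarily detrimental. A technetium-labeled PD-L1 macrocycle reaches its highest mouse tumor uptake at intermediate molar activity. For the integrin analogs, establish the useful range by biodistribution, and adopt the lowest mass that recovers well within it.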